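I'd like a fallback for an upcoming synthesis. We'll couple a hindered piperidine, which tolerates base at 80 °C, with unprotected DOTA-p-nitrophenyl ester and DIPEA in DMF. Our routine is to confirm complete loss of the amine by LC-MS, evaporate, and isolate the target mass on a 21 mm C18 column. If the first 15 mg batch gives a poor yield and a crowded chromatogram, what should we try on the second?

Most people would blame the hindered amine and add more reagent, but you'll already have confirmed that it all reacted.

I'd look at your direct jump from consumption to isolation, given how many unprotected groups the reagent carries. When input disappears and little output is collected, the balance may be sitting in close relatives of the target. A column separates these out without revealing whether they could have been converted.

Here the likely relatives are your own conjugate with one to three p-nitrophenyl groups on the chelator. We don't know why they form, but discarding them lowers the yield by their full share, and changing the gradient won't recover it.

Go back to the first batch's crude data and look above the target mass in increments of 121.02. If that ladder is present, run the second coupling identically and check for it again once the amine is spent. Then stir at 70 °C for 3 hours before evaporating anything, which converts these adducts into the compound you want. If some survive, keep heating and sample hourly, stopping if decomposition begins. Purify once they've cleared. If there is no ladder, skip the heat and look elsewhere for the loss.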